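A preparation that is already furnished with a factor responds weakly to more, so a small effect need not mean a small role.

Some bacteria, for instance, obtain iron through an unknown ingredient of the protein digest used to enrich their medium. An iron-carrying compound under test then improves growth very little, because the comparison culture is already being fed.

The source can also be the tissue. A chemical that releases nitric oxide depolarises isolated snail neurons, but hardly affects them in the ganglion, where neighbouring cells produce that messenger. Shutting down production brings the response back.

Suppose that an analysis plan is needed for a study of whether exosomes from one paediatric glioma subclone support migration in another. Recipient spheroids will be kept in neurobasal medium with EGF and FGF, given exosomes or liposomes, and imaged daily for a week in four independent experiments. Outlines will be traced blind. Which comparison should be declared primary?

The only contrast on offer sets an existing supply against a larger one, which tends to understate the factor. The enriched medium recalls the digest, and the secreting spheroid recalls the ganglion. Together they may saturate migration, and no statistical treatment would then stop active exosomes from looking inert.

The primary comparison should be rescue after suppression, which requires two more groups from the start. Reduce recipient secretion with GW4869, titrated near 10–20 µM for lower vesicle release and week-long viability. Give inhibited and DMSO-matched spheroids liposomes or 10 µg/mL exosomal protein every 48 hours, and normalise areas to time zero. Declare exosomes minus liposomes under inhibition as primary. If the inhibitor clearly slows migration, also report that difference as a fraction of the migration lost.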